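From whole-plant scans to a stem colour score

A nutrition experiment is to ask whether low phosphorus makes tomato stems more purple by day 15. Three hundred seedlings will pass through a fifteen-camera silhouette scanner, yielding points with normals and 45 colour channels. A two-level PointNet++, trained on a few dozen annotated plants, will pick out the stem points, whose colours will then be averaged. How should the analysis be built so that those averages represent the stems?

A hurried analysis would report a mixture of stem and leaf colour as stem colour. The remedy follows from how that average is made.

1. The scanner reconstructs a surface and attaches colours to its points. The network then selects some as stem. If a fraction p of these really are stem, their mean in any channel is m = p × s + (1 − p) × b, where s is the mean of the correctly selected points and b is that of the intruders.

2. Contamination therefore shifts the result by (1 − p)(b − s). Missed stem points matter too, because pigment need not be uniform along a stem. We need both high precision p and high recall r, which makes F1 = 2pr / (p + r) a sensible training target.

3. These errors depend on a network that has seen few plants and readily overfits. The obvious response is to jitter training positions by a realistic amount. In such tomato clouds, however, noise up to 1% of height does almost nothing. Noise of 4-11% largely prevents overfitting and raises stem F1 by approximately 0.15 over no augmentation, despite blurring the organs. Appearance therefore cannot set the upper limit of the search.

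4. To express noise relative to height, centre each cloud and scale it so that height runs from 0 to 1. Replace each training coordinate x with x + σz, drawing z independently from a standard normal distribution. Leave colours and labels unchanged.

5. To choose σ, reserve separate validation and test plants. Starting with 0.08, train five times at each of 0, 0.005, 0.01 to 0.09 in increments of 0.01, and 0.11. Mean validation stem F1 should flatten from about 0.04.

6. Take the setting with the best mean and record its test F1. Apply that model to the experiment's unjittered scans, average the predicted stem colours within each seedling, and compare those plant averages between phosphorus treatments.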